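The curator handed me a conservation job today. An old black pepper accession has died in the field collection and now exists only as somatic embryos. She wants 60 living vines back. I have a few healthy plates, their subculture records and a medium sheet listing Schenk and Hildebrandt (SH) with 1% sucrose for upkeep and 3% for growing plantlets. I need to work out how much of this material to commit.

What I owe her is plants that live in soil, and in black pepper that depends largely on the sugar used for conversion. If I follow the sheet, most embryos will make plantlets, but they will tend to be glassy and weakly rooted. I could lose every second one, even with an extra rooting passage. Glucose should give thick taproots that carry almost all of them through.

First, I will build up a reserve in the dark on hormone-free SH with 10 g/L sucrose. Glucose at 3% would hold multiplication back.

Second, I will make full-strength liquid SH with 30 g/L glucose, no sucrose and no hormones, set it to pH 5.8 and autoclave it for 15 minutes at 121°C.

Third, each 250 mL flask gets 50 mL of medium and about 50 mg of torpedo to cotyledonary embryos, which I will count. They will shake at 25°C under 16-hour days, with fresh medium on day 15.

Fourth, around day 30, I will pot the green, thick-rooted plantlets in half sand and half potting soil. Only the poorly rooted ones go onto solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal.

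Fifth, the pots stay under moistened clear bags for 15 days, at the same temperature and day length, with room humidity near 70%.

Can I trust this for an old accession? The support extends to just two closely related varieties hardened indoors. Once the reserve is safe, I will start with three flasks on each sugar and follow them through hardening. I will record taproot thickness, branching and glassiness, because ticking "root present" would make the groups look alike.

Finally, I will multiply the conversion fraction by the survival fraction, pick the better sugar and divide 60 by its yield. That tells me how many embryos to commit.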